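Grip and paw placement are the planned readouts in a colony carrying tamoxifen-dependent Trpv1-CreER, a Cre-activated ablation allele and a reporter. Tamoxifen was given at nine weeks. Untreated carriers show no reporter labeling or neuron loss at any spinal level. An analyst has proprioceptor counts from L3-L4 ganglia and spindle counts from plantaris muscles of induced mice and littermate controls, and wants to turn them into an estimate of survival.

Suppose subtype i makes up a share wᵢ of the proprioceptors in a ganglion and dies with probability pᵢ. With a control mean of C, the expected treated mean is T = C × (1 − Σwᵢpᵢ).

The sampling site matters when p differs among subtypes. Constitutive Trpv1-Cre can create that difference by recombining in embryonic back muscle proprioceptors. Their lumbar weight is only about 0.1, so detecting their loss takes thoracic ganglia, back muscles and median motor column boutons.

Here, recombination became possible only at nine weeks, and the untreated carriers show that it did not leak earlier. Prenatal expression therefore contributes nothing to any pᵢ. With that source of selectivity removed, the usual working assumption of a common p is reasonable. Because the shares sum to one, T = C × (1 − p), and:

Survival = T/C.

The analyst should average the lumbar counts within each mouse, divide the induced group's mean by the control mean, and attach a confidence interval. Repeating this for innervated plantaris spindles checks the peripheral endings. Ratios tightly bracketing one support sparing.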